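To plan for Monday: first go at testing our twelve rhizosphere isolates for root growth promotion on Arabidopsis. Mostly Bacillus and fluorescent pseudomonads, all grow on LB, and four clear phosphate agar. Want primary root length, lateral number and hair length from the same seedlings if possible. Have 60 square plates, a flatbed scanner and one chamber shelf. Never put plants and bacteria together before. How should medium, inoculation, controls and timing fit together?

Grow the seedlings first and add bacteria later. On Monday, sterilise and sow seed, chill for three days, then grow vertically for five at 22°C under long days. Use half strength MS with 0.5 g/L MES, pH 5.7, and 1% agar, omitting sucrose to limit overgrowth.

Transfer six matched seedlings per plate and mark their tips. Wash overnight LB cultures in 10 mM magnesium sulfate, dilute to OD600 0.01 and apply 2 µl per root. Three plates per isolate plus six magnesium sulfate controls uses 42, leaving 18 for germination and retests. Keep isolates on separate plates because volatiles travel, and randomise positions.

After seven days, scan at 1200 dpi for length and laterals. Photograph hairs on those same roots under a microscope, since scanners resolve them poorly. Analyse plate means, and retest inhibitory isolates spotted 3 cm away. If your phosphate clearers shorten hairs, they may simply be acidifying the agar, so retest them and controls with 10 mM MES (1.95 g/L anhydrous).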